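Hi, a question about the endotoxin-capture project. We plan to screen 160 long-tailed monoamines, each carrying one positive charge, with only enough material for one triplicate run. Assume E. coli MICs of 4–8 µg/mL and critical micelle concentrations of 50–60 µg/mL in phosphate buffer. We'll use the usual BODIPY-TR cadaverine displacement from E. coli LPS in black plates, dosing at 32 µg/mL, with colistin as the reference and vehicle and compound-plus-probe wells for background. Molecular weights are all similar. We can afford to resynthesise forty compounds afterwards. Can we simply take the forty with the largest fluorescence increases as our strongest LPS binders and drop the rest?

The ranking works only if a larger signal means tighter binding. Similar molecular weights make the molar doses comparable, and your compound-plus-probe wells cover intrinsic fluorescence and direct effects on the free dye. Antibacterial activity is irrelevant in a cell-free assay, and the MICs don't tell you the affinity for LPS.

These compounds are also cationic detergents, however. Dosing below the critical micelle concentration argues against free micelles, but that threshold describes the compound alone. LPS supplies anionic, hydrophobic aggregates that concentrate such molecules, so mixed assemblies can form well below it, and you are already at more than half that concentration. Reorganising the LPS can release the probe or move it into an environment where it is brighter. The background wells cannot show this because they lack LPS, and colistin, with five positive charges, is a poor model for a singly charged surfactant.

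The dose adds a second difficulty. For a molecular weight around 300, 32 µg/mL is roughly 100 µM, probably a large excess over the LPS binding sites. Good binders may all displace essentially all the probe, leaving their order to be set by detergent effects and noise. I can't tell from these figures how many would reach that ceiling, but triplicates would only reproduce it more precisely, and dropping 120 compounds makes the error permanent.

Taking the forty brightest therefore carries a real risk of selecting the best detergents and losing stronger binders. I would spend the same three wells per compound on three concentrations, say 2, 8 and 32 µg/mL, with matching backgrounds, which uses less material. Choose the forty that give substantial, dose-consistent displacement at the lowest concentrations, treating signals well above the probe-only level as suspect. After resynthesis, confirm them with a probe-independent assay, such as LPS neutralisation, before calling them your strongest binders.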